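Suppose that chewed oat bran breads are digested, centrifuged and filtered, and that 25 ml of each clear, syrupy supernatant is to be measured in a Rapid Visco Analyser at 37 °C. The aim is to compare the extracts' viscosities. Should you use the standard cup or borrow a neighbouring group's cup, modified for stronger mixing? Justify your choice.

Chewed food in a smooth stirred vessel raises the question of whether the sample will mix. A cohesive bolus can be hauled around by the paddle, probably because nothing stationary helps to split it, and the reading then reflects the digest poorly. Thin wall baffles are the remedy in that case.

That problem requires a lump in the cup. Here, centrifugation and filtration remove the solids before loading, leaving a uniform liquid that the paddle shears in the normal way. There is nothing to break up, and a modified cup would only depart from the calibrated geometry. Use the standard cup and paddle, at the same speed for every extract.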